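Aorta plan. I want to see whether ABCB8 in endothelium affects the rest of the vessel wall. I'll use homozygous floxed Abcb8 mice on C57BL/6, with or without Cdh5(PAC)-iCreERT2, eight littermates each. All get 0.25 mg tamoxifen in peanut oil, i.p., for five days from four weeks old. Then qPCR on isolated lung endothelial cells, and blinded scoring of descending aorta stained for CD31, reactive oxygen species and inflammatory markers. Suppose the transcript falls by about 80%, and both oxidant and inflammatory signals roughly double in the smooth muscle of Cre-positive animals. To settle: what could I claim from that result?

If I imagine this conclusion proving wrong despite good knockdown and quiet controls, my first suspect is deletion in the smooth muscle itself, which lung qPCR would never reveal. To double the signal across the media, though, Cre would have to recombine in a substantial share of those cells. This Cdh5 driver is well restricted to endothelium, and induction at four weeks comes long after the embryonic period when endothelial descendants enter other lineages. A few stray recombined cells wouldn't be enough, so I consider this unlikely.

Next I think about activated CreERT2 itself. Both groups get tamoxifen and oil, but only one experiences nuclear Cre, which can damage DNA independently of the floxed gene. That is a real gap in the comparison. However, toxicity is most troublesome with strong induction and rapidly dividing cells. Here the dose is low, roughly 15–20 mg/kg daily, and aortic endothelium divides fairly slowly by this age. Cre would have to injure it enough to double two signals in the neighbouring layer. I think that is much less likely than an effect of losing a mitochondrial transporter involved in iron handling, although tamoxifen-treated Cre-positive mice without floxed alleles would test it directly.

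Finally, I am measuring deletion in lung and the phenotype in aorta. Recombination can be less complete in large arteries, so I can't quote 80% for the aorta. But incomplete deletion would tend to shrink the effect, and wouldn't create one.

I would claim that the result supports a role for endothelial ABCB8 in restraining oxidant and inflammatory signals in the adjacent smooth muscle, with induced deletion roughly doubling both relative to tamoxifen-treated floxed littermates. I would report the 80% reduction as a lung endothelial measurement and state that Cre alone was not tested. I couldn't yet name the mediator, distinguish local signalling from a systemic effect such as altered blood pressure, or claim vascular disease.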